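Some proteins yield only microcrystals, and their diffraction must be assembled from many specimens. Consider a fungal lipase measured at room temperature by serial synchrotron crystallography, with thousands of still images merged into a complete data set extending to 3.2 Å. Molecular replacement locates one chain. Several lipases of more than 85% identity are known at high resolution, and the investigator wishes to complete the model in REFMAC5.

Once merged, serial data pose the same refinement problem as rotation data of similar resolution, and three choices deserve attention.

The first is to exclude hydrogens, using MAKE HYDROGEN NO. Because riding positions are calculated from the parent atoms, including them appears to carry no risk. Nevertheless, at resolutions poorer than 3 Å, REFMAC5 commonly gives an R free some half a point higher with them. This rule is empirical and has not been separately established for serial data, so it is worth confirming with two runs that differ only in this keyword.

The second is to let the program determine the X-ray weight. A small constant weight feels conservative but is usually inferior.

The third is to apply restraints in succession. ProSMART restraints from the closest homologues act alone for 40 cycles (EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02, EXTERNAL DMAX 4.2). Jelly-body restraints at sigma 0.01 then replace them for 20 cycles. The model thus moves towards a reliable structure before adjusting to the observations, which tends to work better than imposing both together. Remaining errors are located in difference maps and rebuilt.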